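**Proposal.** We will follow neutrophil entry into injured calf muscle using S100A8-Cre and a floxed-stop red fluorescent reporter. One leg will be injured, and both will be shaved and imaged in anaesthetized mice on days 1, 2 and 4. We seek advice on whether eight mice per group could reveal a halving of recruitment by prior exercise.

**Review.** The calculation depends on a signal collected through a layer that may itself be labelled. Such a layer adds brightness and variability, so the measurable effect can be far smaller than the biological one.

Here that layer is skin, which glows in S100A8-Cre luciferase mice and probably accounts for their unreliable live signal in neutrophilic uveitis. I suspect a similar problem with fluorescence from muscle, in which case exercise would falsely appear ineffective.

Choose the driver by its contrast in intact animals before fixing group size. The less specific LysM-Cre works better for the eye, but that may not transfer, so pilot both. Divide the difference between legs by a reference skin reading from the same session, and check that it exceeds baseline and sham values and agrees with flow cytometry. Then calculate numbers from the mean and spread in a line that passes.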